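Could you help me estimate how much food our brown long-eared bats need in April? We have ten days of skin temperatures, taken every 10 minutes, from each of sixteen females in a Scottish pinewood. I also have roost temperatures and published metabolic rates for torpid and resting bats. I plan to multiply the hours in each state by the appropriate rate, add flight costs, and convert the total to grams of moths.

First get the torpid hours right, because missed torpor inflates food requirements. Pool each female's calibrated record and count runs of two or more readings below her 80th percentile minus 3°C.

Avoid modal or pre-emergence baselines, since April bats can read cold for days, even when leaving.

Plot each percentile to confirm that it reflects real warmth, which takes upwards of a fifth of the record. Where it doesn't, treat torpid hours as minimums and food needs as probably overstated. The rule is unvalidated, so recalculate your budget with other margins.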